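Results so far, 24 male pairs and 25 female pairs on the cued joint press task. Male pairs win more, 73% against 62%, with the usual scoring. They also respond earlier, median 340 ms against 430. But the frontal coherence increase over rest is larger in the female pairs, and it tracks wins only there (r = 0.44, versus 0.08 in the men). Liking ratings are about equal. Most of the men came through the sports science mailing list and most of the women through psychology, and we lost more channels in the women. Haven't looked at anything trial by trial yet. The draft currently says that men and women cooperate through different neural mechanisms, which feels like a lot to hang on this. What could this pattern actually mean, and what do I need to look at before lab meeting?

My best bet is that the groups use different strategies. Under the usual scoring, two people reacting as fast as possible, plausible in sports science students at 340 ms, can win without any attention to the partner. The female pairs may adjust to each other more, which could link coherence to wins. Either way, sex is confounded with recruitment.

Before lab meeting, I'd check these in order:

1. Racing doesn't always pay, so test it by scoring each player against strangers from the same group, trial by trial. If male pseudo-pairs still win about 73%, individual consistency explains their performance.
2. Plot RT spread and raw press gaps. The usual threshold, (RT1 + RT2)/8, allows the men about 85 ms and the women 108 ms, so the men win despite a stricter window.
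3. Test whether players shift toward their partner's previous RT, controlling for their own. Stronger adjustment in women would support the strategy account.
4. Recompute coherence on channels well retained in both groups, inspecting rest and task separately, and compare with pseudo-pairs. Poorer signal could distort the increase.
5. Mark recruitment source on the scatterplots and look for influential pairs. Your correlations don't differ significantly (Fisher z about 1.3, p about 0.2), so drop "only in women."

For now, I'd write, "Male pairs responded faster and won more often, while female pairs showed a larger frontal coherence increase, although the groups also differed in recruitment and signal quality."

If racing explains the wins, next time pilot a window that smoothly narrows further for fast presses. Tell players that responding quickly makes the task harder, without revealing the formula.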